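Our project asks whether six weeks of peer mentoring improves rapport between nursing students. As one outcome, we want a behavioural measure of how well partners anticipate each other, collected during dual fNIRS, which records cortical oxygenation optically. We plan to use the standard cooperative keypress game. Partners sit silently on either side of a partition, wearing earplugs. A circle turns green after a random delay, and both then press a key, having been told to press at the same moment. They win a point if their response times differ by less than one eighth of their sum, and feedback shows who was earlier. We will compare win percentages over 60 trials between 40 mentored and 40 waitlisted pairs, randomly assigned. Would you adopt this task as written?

A win gets recorded whenever the gap between two response times is less than an eighth of their sum. I want that to mean good anticipation, but a pair can satisfy it either by narrowing the gap or by enlarging the sum. At about 250 ms each, they are allowed a gap of roughly 62 ms. At 500 ms they get 125 ms, and at one second they get 250 ms.

Would slowing really help, though? If timing variability grew in proportion to the wait, it would cancel the wider window, and deliberately timing a long interval does add noise. Yet a stable 60 ms difference between partners matters much less after both add a short pause, and ordinary sensory and motor jitter need not grow with it. There is no reason to expect exact cancellation, so win percentage can move while actual synchrony stays the same or worsens.

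Could that differ between arms? Randomization balances initial speed, but not changes caused by mentoring. Partners who are comfortable together might respond in a more relaxed way, while others treat the green circle as a race. Settling on a shared pause could itself be coordination, but the score cannot distinguish that from two people independently being unhurried.

I am less concerned about sight and sound, given the partition and earplugs, and the random delay prevents simply learning the cue's rhythm. However, two people with similar reaction times can win often just by responding to the same circle, though labs have had mixed results on this. Replacing the rule with a fixed window would therefore not be enough, since both could then succeed by pressing as fast as possible.

I need to ask how much better they match each other than they would match someone else working at that pace. I am sure about the scoring arithmetic, though a mentoring effect on speed is only a risk. I would keep the game but decline win percentage as the outcome, instead preregistering each pair's absolute timing gap relative to artificial pairings of participants from the same arm, matched on mean response time.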